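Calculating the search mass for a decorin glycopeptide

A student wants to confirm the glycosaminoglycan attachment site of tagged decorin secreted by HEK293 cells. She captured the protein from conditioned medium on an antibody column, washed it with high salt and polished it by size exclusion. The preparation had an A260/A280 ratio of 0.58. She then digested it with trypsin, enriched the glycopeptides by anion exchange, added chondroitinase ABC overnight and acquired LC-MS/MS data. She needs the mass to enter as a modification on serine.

The mass follows from where the enzyme stops. Each chain consists of repeating disaccharides joined to serine through a four-sugar linker, which contributes 632.1800 Da. Chondroitinase ABC removes all the repeats except the innermost. That repeat would contribute 379.1115 Da, but cleavage by elimination leaves it unsaturated and lighter by one water, 18.0106 Da. The finished hexasaccharide therefore adds 632.1800 + 379.1115 − 18.0106 = 993.2809 Da.

This derivation assumes complete digestion. The assumption can fail when crude medium is enriched by anion exchange, because nucleic acids are concentrated too and inhibit the lyase. Octasaccharides may then prevail, calling for nuclease beforehand or a search for longer remnants.

Here, however, the decorin was affinity-purified first, and its absorbance ratio of 0.58 is that of clean protein. Nucleic acids absorb strongly at 260 nm and would have raised it. The exchanger had essentially none to concentrate, so no nuclease step is needed.

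She should run the ordinary hexasaccharide search, using 993.2809 Da plus 79.9568 Da per sulfate, with optional sialic acid at 291.0954 Da, and verify the site from the fragment spectra.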